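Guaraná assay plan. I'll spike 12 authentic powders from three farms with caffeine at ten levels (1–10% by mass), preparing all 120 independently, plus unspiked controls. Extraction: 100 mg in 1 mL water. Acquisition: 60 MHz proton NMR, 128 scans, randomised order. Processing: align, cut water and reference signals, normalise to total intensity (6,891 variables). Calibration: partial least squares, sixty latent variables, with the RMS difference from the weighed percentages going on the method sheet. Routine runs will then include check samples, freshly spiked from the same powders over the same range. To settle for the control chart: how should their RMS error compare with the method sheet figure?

What I notice first is sixty latent variables for about 120 samples, with the error apparently calculated on the spectra used to fit them. The real chemistry probably needs only a handful of components, covering caffeine, differences among powders, and some lineshape and water variation. With 6,891 variables available, the remainder can fit noise. PLS chooses each direction for its covariance with the answers, so sixty components use up far more than sixty degrees of freedom, and I would expect almost no residual.

A fresh check sample brings new spectral noise, weighing error and extraction variation, none of which the model has memorised. Using the same powders and range doesn't rescue that. For the two errors to agree, those variations would have to be practically absent, which is implausible for aqueous powder extracts at 60 MHz.

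I also wonder about native caffeine, which may differ among the powders by roughly a percentage point and is spectrally identical to the spike. The model can partly allow for it by recognising each powder's other signals. Since the checks use the same twelve, this may add some error, but it would matter more for new lots.

So I expect the check samples' RMS error to be much larger than the method sheet figure, plausibly tenfold or far more. Roughly, the fitted error could be hundredths of a percentage point or less, while real prediction error is several tenths. Control limits based on the sheet would reject most perfectly normal runs. I would choose the component count by cross-validation, probably ending with fewer than ten, and quote the error from nested cross-validation or an independent set. I would then set the chart limits from twenty or more freshly prepared checks run over several days.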